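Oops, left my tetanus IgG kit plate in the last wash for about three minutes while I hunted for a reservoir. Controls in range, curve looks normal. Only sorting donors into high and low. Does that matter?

No, three extra minutes in wash buffer is harmless, and many protocols include a soak on purpose. With controls in range and a normal curve, go ahead and sort your donors as usual. Leaving the wells full was the right way to pause, since letting them dry is what causes trouble.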